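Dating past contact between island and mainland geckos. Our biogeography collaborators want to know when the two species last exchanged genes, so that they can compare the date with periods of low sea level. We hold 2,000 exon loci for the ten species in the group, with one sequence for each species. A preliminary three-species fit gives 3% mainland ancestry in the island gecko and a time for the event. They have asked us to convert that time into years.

A quick conversion could date a contact that never happened. With single sequences, weak bpp signals can depend on the species and other events included.

1. Run all ten species first, splitting loci into halves to save time.
2. Add varied triplets and five-species sets. Fit the larger sets with and without major gene flow elsewhere, since either choice can reverse the verdict.
3. Measure support as B ≈ 0.01/Posterior(φ<0.01), with a uniform prior on the introgression probability φ, and recheck at 0.001.
4. Supply a date only if B > 100 persists, including with all species. Otherwise report contact as unresolved, because no run is known to be right.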